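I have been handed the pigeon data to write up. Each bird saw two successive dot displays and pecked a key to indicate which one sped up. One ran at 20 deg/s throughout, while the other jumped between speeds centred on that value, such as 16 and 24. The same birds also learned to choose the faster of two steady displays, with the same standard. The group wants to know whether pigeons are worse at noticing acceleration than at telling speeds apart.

What does a bird need to see to earn its grain? My first thought was to score 16 to 24 as an 8 deg/s change, or 0.50 of the starting speed. But a pigeon could ignore the jump and compare the final 24 with the other display's 20. That is ordinary discrimination at 0.20, and I would be making it look two and a half times worse.

So I will fit each bird's accuracy against (end speed − 20)/20, fit its steady trials against (test speed − 20)/20, and take both thresholds at the same percent correct. The whole jump can go in a second, clearly marked analysis.

Then I need the ratio of change threshold to steady threshold for each bird, and a confidence interval across birds. With equal, independent Gaussian noise on each speed estimate, comparing endings predicts 1, and comparing the changes within displays predicts 0.71. I will argue for a deficit only if the interval lies above 1.

A match would not prove that they use endings. To isolate the jump itself, we would have to vary base speed widely between displays.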